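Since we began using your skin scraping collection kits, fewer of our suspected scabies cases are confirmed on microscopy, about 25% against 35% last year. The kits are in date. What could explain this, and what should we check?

My best bet is that less burrow material is reaching the slide, because the kit has changed how people scrape or transfer it. First check the counts, though. With 100 patients in each period, 35% against 25% could easily be chance, whereas with several hundred it probably isn't.

If the drop holds up, I'd check these in order:

1. Scrapes may be shallower with an unfamiliar blade. Watch a few collections. Staff should put mineral oil on the blade and scrape along intact burrows until there is pinpoint bleeding, sampling four to six sites, especially finger webs and wrists. Dermoscopy helps target the mite.

2. Material may be staying in the kit, since dry flakes cling to plastic and oily ones soak into paper. Examine used blades and containers under low power. If you find residue, scrape directly onto a slide.

3. The patients may have changed. More testing of contacts or treated people lowers the yield, as does having fewer outbreaks. Compare untreated patients with visible burrows across both years, and split the results by collector and clinic.

4. Preparation or reading may have changed. KOH can dissolve faecal pellets, and thick mounts hide eggs. Use thin oil mounts, scan the whole coverslip at 40 to 100 times magnification, and have an experienced reader recheck some negatives. Include cut mite parts and hatched eggshells in that check, since they can be the only evidence and easily pass for debris. They would explain a drop only if the new blade breaks up more mites or readers have stopped counting them.

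The quickest way to separate these is to have one experienced collector sample comparable lesions by both methods in about 20 untreated patients, alternating which goes first, with the slides read blind. That will reveal only a large difference, so record the amount of material too. If the old method does better, return to it and send us the lot numbers and results. If both do well, look to staff technique and patient mix.

Meanwhile, a negative scraping doesn't exclude scabies, so patients with a convincing clinical picture should still be treated along with their close contacts.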